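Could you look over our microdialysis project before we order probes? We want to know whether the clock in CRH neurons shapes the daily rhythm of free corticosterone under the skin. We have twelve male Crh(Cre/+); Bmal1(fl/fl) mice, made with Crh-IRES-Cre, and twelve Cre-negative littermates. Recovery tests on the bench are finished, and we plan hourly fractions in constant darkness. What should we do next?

Your intended knockouts carry only one Cre copy, which can leave BMAL1 in paraventricular CRH neurons and corticosterone rhythms intact. Dialysis could then falsely suggest that this clock is dispensable.

Cross your males with females of the same genotype, test for both Crh alleles, and use the quarter that are Crh(Cre/Cre); Bmal1(fl/fl). Keep littermate controls, and address knock-in side effects by adding Crh(Cre/Cre); Bmal1(+/+) mice, which must prove normal. Evidence is limited and labs disagree, so co-stain CRH and BMAL1 in one-copy and two-copy floxed mice before implanting probes.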